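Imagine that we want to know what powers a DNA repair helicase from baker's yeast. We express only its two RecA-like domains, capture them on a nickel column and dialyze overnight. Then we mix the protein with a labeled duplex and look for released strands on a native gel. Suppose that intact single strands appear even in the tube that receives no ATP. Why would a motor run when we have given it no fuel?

Well, one helicase core is known to do this. In vitro, the thioredoxin-tagged core of phage Wildcat Gp80 unwinds without added ATP after overnight dialysis, yet needs ATP after more. Probably nucleotide rides through the purification. So before you blame a contaminant or announce ATP independence, redialyze half your yeast protein against fresh buffer and keep half equally cold. Take a fall in A260/A280 from about 1 to about 0.6 as a rough guide. Assay equal concentrations with and without 4 mM ATP. If only the redialyzed half needs ATP, work with that half.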